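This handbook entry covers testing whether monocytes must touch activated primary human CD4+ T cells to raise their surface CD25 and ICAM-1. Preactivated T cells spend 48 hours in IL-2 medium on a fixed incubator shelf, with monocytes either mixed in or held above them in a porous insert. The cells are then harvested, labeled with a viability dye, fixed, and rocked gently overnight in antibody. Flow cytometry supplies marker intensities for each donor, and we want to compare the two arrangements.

Days of gentle agitation can reduce CD25 and ICAM-1 on living, activated CD4+ cells even when IL-2 is supplied. Findings vary between laboratories, so anyone who shakes live cultures should check for that shift against static wells. Here the cells grow without motion and reach the rocker only after fixation, when their activation state can no longer change. The ordinary paired comparison is appropriate, and no agitation control is needed.

1. Activate each donor's T cells in one batch before dividing them, so that all wells begin in the same state.

2. Set up mixed wells, separated wells and wells with T cells alone. Use the same plate format, volume and T cell number, and place an insert in every well so that geometry matches. The wells without monocytes provide the reference level.

3. Harvest all wells at 48 hours and process them together, using antibodies validated on fixed cells. Equal handling keeps staining differences from passing as biology.

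4. Gate on single CD3+ CD4+ cells that excluded the viability dye. This matters because monocytes also carry CD4 and ICAM-1. Check that viability is comparable across conditions.

5. Record median fluorescence for the whole gate alongside percent positive, because expression can change considerably among cells that are already positive.

6. Calculate log2(mixed intensity / separated intensity) for each donor and marker. Pairing removes differences in donors' overall brightness, and a value of 1 means twice the signal when the cells can meet.

7. Calculate log2(separated intensity / intensity of T cells alone) to estimate what diffusible factors contribute across the membrane.

8. Report the mean of each log ratio with its confidence interval across donors. Read a consistently positive value in step 6 as support for a role of contact or close proximity, since an insert removes both.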